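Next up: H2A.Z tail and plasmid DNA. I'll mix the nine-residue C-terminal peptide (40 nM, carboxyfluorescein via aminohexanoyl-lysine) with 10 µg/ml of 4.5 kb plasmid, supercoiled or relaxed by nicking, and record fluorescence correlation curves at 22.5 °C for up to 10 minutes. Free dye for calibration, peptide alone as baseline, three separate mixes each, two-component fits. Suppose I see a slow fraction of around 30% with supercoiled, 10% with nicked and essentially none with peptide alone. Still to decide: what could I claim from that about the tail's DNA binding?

Your slow component reports fluorescein moving with something much larger than the peptide. Without binding, this dilute DNA would barely change viscosity, and you would see essentially the peptide-only curve. Its lack of a slow component also argues against spontaneous aggregation, so association with plasmid is the natural reading.

Could the tag be responsible? It would have to supply much of the affinity, yet carboxyfluorescein is negatively charged near neutral pH and a poor DNA binder, and the short linker offers little attraction. The lysine-rich tail is a far likelier contact. Free dye plus plasmid would be an easy check. General electrostatic attraction is quite plausible, but that is still binding by the tail. It only limits claims about specificity, which would need a scrambled peptide of equal charge.

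The percentages need more care, because correlation amplitudes weight particles by brightness squared. You have roughly 3.4 nM plasmid and 40 nM peptide, so a plasmid can carry several labels and count disproportionately. Assuming random occupancy and no quenching, slow amplitudes of 30% and 10% would correspond to roughly 14% and 6% of peptide bound. This changes the numbers but preserves their order. The two plasmid forms also diffuse differently, but both are so much slower than free peptide that this is unlikely to create a threefold difference in amplitude.

You could claim that the labelled H2A.Z C-terminal peptide binds plasmid DNA in this buffer, with an apparent preference for supercoiled over nicked DNA, provided the two preparations are matched in concentration and cleanup. Report 30% and 10% as fitted slow-component amplitudes. They do not establish a threefold affinity difference, dependence on the exact peptide sequence or the same behaviour within a nucleosome.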